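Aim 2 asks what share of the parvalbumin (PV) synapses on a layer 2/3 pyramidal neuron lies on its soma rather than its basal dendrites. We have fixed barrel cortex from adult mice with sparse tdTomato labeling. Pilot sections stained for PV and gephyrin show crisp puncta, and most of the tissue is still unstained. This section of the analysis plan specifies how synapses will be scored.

A quick PV–gephyrin count would understate the soma's share. Gephyrin is undetectable at about one in ten dendritic PV synapses, against two or three in ten somatic ones.

We will therefore score PV boutons that touch the fill, contain synapsin, and lie within 0.15 µm of a GABA-A α1 puncta's edge on that cell's surface. Those miss rates rest on limited evidence, and α1 may have gaps too. Using correlative electron microscopy, we will determine each compartment's detection rate, then divide its count by that rate after subtracting chance appositions.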